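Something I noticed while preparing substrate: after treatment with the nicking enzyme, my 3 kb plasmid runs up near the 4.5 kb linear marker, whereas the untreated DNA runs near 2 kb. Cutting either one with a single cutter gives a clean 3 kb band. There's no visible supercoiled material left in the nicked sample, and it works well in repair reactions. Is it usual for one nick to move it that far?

Yes, that is a normal shift for a single nick. One break lets the DNA swivel and release all of its supercoils, turning a compact molecule into an open circle that moves through agarose much more slowly. Linear markers only give true sizes for linear DNA, so your three bands are just what you would expect:

1. The untreated plasmid is supercoiled and runs ahead of its true size, here near 2 kb.
2. The linearized plasmid runs at its true size of 3 kb.
3. The nicked plasmid is an open circle and runs behind, here near 4.5 kb.

The exact positions vary with agarose percentage, voltage, buffer and stain, so don't worry if the apparent sizes move between gels. Additional nicks would barely change the mobility, which means the gel shows that the plasmid is nicked but cannot count the nicks.

With no supercoiled material left, a clean 3 kb band after cutting and good repair activity, your substrate is ready to use. For future batches, run untreated, nicked and linearized samples side by side, which makes incomplete nicking or unwanted double-strand cutting easy to spot.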